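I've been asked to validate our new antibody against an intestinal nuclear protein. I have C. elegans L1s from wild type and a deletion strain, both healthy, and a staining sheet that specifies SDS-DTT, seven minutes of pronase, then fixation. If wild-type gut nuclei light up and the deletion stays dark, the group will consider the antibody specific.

An unopened larva would stay dark too. Seven minutes suits some strains, but others need 15–30 despite having no known cuticle defect, so I can't borrow wild type's timing. I'll put 1–2 µL from each tube under the microscope every few minutes and quench that tube with serum-containing L-15 once fragments and single cells start rising. I'll also costain with an established histone antibody to confirm access to the gut. If the deletion larvae are still whole after half an hour, their darkness tells me nothing about specificity.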